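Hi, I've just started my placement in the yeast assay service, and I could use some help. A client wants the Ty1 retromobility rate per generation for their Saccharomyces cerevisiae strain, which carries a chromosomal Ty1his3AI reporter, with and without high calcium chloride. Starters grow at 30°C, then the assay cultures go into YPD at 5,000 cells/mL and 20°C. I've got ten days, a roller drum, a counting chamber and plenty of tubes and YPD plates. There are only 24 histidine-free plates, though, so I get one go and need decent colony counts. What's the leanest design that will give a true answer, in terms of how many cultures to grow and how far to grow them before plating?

A histidine-free plate counts His+ cells, whereas the client wants new events per cell division. One early event can leave many descendants, so the rate requires independent cultures and a fluctuation analysis. Twenty-four plates allow twelve cultures per condition, and extra tubes add little once every plate is assigned.

That analysis assumes that events accumulate in proportion to divisions. Growing to saturation is the usual way to obtain plenty of colonies, but Ty1 reverse transcription and integration need not keep pace with division. Events could continue as growth slows at 20°C, and calcium may change both the final yield and the time spent near it. Saturated cultures therefore risk confusing a late-culture effect with a changed rate per generation. Harvesting both conditions at the same exponential density avoids this.

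The lost cell numbers can be recovered through volume. Ten millilitres at ten million cells per millilitre provides a hundred million cells. Illustrative rates of one per ten million to one per million divisions would give ten to a hundred events per culture, and tens to hundreds of colonies. Reaching that density takes eleven doublings, roughly two days at 20°C and perhaps four with calcium, leaving time for starters and colony growth.

Pre-existing His+ cells are unlikely to matter, because 30°C suppresses Ty1 mobility and each tube receives only 50,000 cells. Incubating plates at 30°C likewise limits new events. Calcium could alter viability, but YPD colony counts supply the viable denominator.

Grow twelve independent 10 mL cultures per condition. Harvest each condition at about ten million cells/mL by chamber count, while still exponential. Wash each culture, plate a small diluted sample on YPD, and spread the remainder on one histidine-free plate at 30°C. Estimate rates by maximum-likelihood fluctuation analysis. Usable counts are likely, although the strain's rate is unknown.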